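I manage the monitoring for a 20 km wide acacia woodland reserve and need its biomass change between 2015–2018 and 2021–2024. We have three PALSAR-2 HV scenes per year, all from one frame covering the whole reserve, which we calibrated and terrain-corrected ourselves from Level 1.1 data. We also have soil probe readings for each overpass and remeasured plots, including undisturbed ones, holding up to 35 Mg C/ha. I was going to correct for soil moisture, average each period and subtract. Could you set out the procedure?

Your approach is suitable. Moisture correction can fall short with ready-made annual mosaics, where paths from different dates have been adjusted and joined by the provider. Those call for screening path combinations and downweighting the outliers. You processed individual scenes from a single frame, so there are no joins, and no mosaic balancing has obscured the moisture response. Proceed as follows.

1. Confirm that the scenes align, put them on a common grid, and mask water, layover and shadow. Average to about one hectare in linear power to reduce speckle.

2. Extract backscatter for every date at plots whose measured biomass stayed about the same, and match it to the probe readings.

3. Regress backscatter in dB on soil moisture, giving each plot its own intercept. Using stable plots keeps real change out of the slope. Check whether the slope varies with biomass, since open stands expose more soil.

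4. Correct each scene to a common moisture level: corrected dB = observed dB − slope × (moisture − reference moisture). Use a biomass-dependent slope if needed.

5. Test the correction on stable plots withheld from the fit. Their corrected values should no longer follow wetness.

6. Return to linear power and average the scenes within each period. Average their dates as well.

7. Fit plot biomass against corrected backscatter from matching dates, and apply the equation to both averages. Your stands are below the range where the signal saturates, roughly 50–75 Mg C/ha.

8. Subtract early biomass from late biomass and divide by the years between the mean dates. Multiply by pixel area and sum for the reserve total.

9. Propagate uncertainty from the moisture slope, variation between scenes and biomass calibration, remembering that errors shared across pixels do not average away.

10. Compare the map with your remeasured plots and any known clearings before reporting it.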